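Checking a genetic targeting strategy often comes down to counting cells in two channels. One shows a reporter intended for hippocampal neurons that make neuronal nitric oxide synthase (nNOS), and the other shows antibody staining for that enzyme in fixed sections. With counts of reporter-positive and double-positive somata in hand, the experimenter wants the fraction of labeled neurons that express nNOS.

A soma scores positive only if nNOS is both present and detectable. Therefore, observed fraction = true fraction × detection probability. Routine 4% paraformaldehyde can roughly halve that probability, probably by masking epitopes.

To raise it, reduce concentration as well as time: fix briefly in 1% paraformaldehyde, avoiding 4% throughout. Evidence is sparse, so stain separate 4% tissue alongside. Compute 100 × double-positive / reporter-positive somata per animal, using thin confocal planes because pyramidal cells now stain too. Cells staining only in processes still escape, so the result is a floor.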